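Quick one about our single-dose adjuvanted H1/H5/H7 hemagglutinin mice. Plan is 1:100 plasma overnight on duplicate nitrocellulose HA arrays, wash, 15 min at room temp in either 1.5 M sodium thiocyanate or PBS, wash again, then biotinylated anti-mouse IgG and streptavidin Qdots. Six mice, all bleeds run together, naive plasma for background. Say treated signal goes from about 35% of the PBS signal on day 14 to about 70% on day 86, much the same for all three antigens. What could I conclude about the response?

Let's start with what thiocyanate elution assumes. It grew up in ELISAs with antigen adsorbed to plastic, and it needs that antigen to stay attached and recognisable while weakly bound antibody lets go. We have hemagglutinin, a conformationally sensitive protein, on nitrocellulose, so could we be stripping or unfolding the spots?

Nitrocellulose holds protein tightly, and 15 minutes in 1.5 M thiocyanate is a fairly mild challenge. More usefully, both bleeds meet the same printed antigen under the same treatment. If day 86 keeps 70% of its signal, wholesale antigen loss can't explain why day 14 keeps only 35%. We would need early antibodies to favour fragile epitopes and later ones to favour robust epitopes, to a similar degree on all three antigens. Some damage might shift the absolute percentages, but it is unlikely to create that doubling.

Next we should consider antibody quantity. Dividing by the PBS duplicate largely handles this, provided the signal is in its responsive range. Overnight incubation at 1:100 could saturate strong spots and flatter their retention, but to explain the whole change, the late spots would need to carry roughly twice the antibody we can register. If the PBS signals look pinned at a ceiling, a further dilution would check that. Otherwise, the timing fits continued germinal centre selection after an adjuvanted dose very well.

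So we can conclude that the avidity of HA-binding IgG rose substantially between days 14 and 86, consistent with affinity maturation after a single immunisation, with no obvious lag for H1, H5 or H7. We should report a doubling of the thiocyanate-resistant fraction, which is a relative avidity index for polyclonal IgG. It doesn't translate into a twofold change in affinity or establish neutralisation or protection.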